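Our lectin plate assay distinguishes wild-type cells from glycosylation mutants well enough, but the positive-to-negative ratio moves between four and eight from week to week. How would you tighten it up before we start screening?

I'd look at the negative wells first, because a small denominator makes a ratio jumpy. A positive of 1.0 over a negative drifting from 0.125 to 0.25 would explain your whole range. Plot the raw positives, negatives and blanks from past runs. Moving negatives or blanks suggest washing or blocking, moving positives suggest lectin activity or cell state, and both moving together suggest cell number or development time.

For background, standardise on four or five gentle washes and block with 1% glycoprotein-free BSA or a carbohydrate-free blocker, since milk and serum bind many lectins. Include no-cell, no-lectin and competing-sugar wells, typically at 100 to 200 mM sugar, to show where the background comes from.

Next, titrate the lectin in twofold steps from about 0.3 to 20 µg/mL on both cell types, and choose the best separation just short of saturation. Aliquot enough of one lot of lectin and detection reagent for the whole screen, and include calcium and manganese if your lectin needs them. Fix incubation times and temperature, and read any enzyme substrate within its linear range.

Glycosylation also shifts with growth conditions, so use one frozen bank, one medium and serum lot, and the same density at harvest. Normalise to a DNA stain or crystal violet, as mutants may grow or stick differently. If the source remains unclear, run one batch of fixed cells alongside fresh ones for a few weeks. If only the fresh cells vary, it's the culture.

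Judge the result by Z′, which is one minus three times the sum of the control standard deviations divided by the difference between their means. Put 8 to 16 wells of each control on every plate, avoid the edges, and score samples against their own plate's controls. If Z′ exceeds 0.5 on three separate days, start screening even if the ratio still wanders.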